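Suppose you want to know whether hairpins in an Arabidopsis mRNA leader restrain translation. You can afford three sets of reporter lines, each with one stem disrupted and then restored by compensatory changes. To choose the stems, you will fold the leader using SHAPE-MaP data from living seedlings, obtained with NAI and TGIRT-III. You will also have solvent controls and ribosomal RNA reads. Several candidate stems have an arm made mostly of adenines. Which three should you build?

Your constructs depend on the model, and the folding program treats low reactivity as a reason to pair a base. Ordinarily a silent adenine seems persuasive, because adenine is among SHAPE's strongest responders. But in seedling mRNA with this reagent and enzyme, its mutation rate rises less than that of any other base. You could spend months mutating a stem that isn't there.

The evidence is limited, and whether the effect distorts models is an open question, so look at your own data. Keep positions with at least 1,000 reads. Then, before any normalization, plot cumulative mutation rates for each of the four bases, treated and control, in every condition. This is the step to remember. If adenine shifts as far as the others, fold as usual.

If it shifts less, go to ribosomal RNA and compare the bases at sites known to be unpaired and accessible. Do those adenines respond normally? Then quiet adenines elsewhere point to real pairing or protein protection, and a correction could erase that information. Are they weak too? That implicates the assay. NAI might modify adenine less readily, or the enzyme might record its adducts less often. Nobody knows the cause, and this comparison can't separate those two.

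Only if the assay is implicated should you try adjustments. Provided adenine still distinguishes paired from unpaired sites, try normalizing each base separately. If it doesn't, try leaving out the adenine folding constraints. Neither is guaranteed to help, so keep a change only if it improves agreement with a known structure.

Finally, compare the candidate regions, for example in 50-nucleotide windows. Averaging doesn't remove base composition, so repeat the comparison without adenines. Unless you have seen unpaired adenines respond, spend your three sets of lines on stems supported by cytosine, guanine and uracil.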